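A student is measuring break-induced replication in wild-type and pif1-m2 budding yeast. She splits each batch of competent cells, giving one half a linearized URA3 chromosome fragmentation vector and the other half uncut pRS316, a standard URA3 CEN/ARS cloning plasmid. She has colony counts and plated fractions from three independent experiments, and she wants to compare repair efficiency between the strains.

**1. When can a circular control mislead in this mutant?**

A circle that retains a telomere seed can give few or no pif1-m2 transformants, although it needs no repair. The ratio then becomes inflated or undefined.

**2. Does that apply to her counts?**

It does not. pRS316 has no telomere seed, and she used it for both strains, so it measures competence as intended.

**3. How should she proceed?**

She should correct each count for the fraction plated, divide linear-vector colonies by pRS316 colonies, and compare the strains across her three experiments.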